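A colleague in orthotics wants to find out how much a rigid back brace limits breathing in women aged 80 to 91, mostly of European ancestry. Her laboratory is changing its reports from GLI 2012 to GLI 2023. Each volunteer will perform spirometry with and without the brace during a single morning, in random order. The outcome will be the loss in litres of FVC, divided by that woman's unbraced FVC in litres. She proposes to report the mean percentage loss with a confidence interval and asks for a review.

Her analysis is sound. A change of reference matters when a result depends on predicted FVC. GLI 2023 predicts slower late-life decline than GLI 2012, and in women of average height beyond about 78 it predicts more than any of the 2012 groups. Percent predicted therefore falls on switching for women like her volunteers.

Her percentage, however, has the woman's own measured volume as its denominator. Both numbers come from the spirometer, and no reference equation enters the calculation. If a volunteer blows 2.00 litres without the brace and 1.80 litres with it, she loses 10 percent whichever reference is printed on the report. The reason the equations differ has no bearing on that result.

She can follow the ordinary procedure for a paired experiment:

1. Verify the spirometer's calibration on each testing day.
2. Fit the brace as it would normally be worn, and use the same seated posture for both conditions.
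3. Follow the randomised order, allowing a rest between conditions.
4. Obtain at least three acceptable manoeuvres in each condition, apply the usual repeatability criteria and keep the largest acceptable FVC.
5. Calculate each woman's loss as 100 × (unbraced FVC − braced FVC) / unbraced FVC.
6. Average those losses and calculate the 95 percent confidence interval as the mean ± t × standard deviation / √n, where n is the number of women and t has n − 1 degrees of freedom.

The pairing lets each woman serve as her own control, and the random order balances fatigue and practice between conditions. The design thus answers her question about the brace directly.

I recommend approving the protocol as written. She should collect the paired volumes and report the mean percentage loss with its interval, while the laboratory changes its reports on schedule.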